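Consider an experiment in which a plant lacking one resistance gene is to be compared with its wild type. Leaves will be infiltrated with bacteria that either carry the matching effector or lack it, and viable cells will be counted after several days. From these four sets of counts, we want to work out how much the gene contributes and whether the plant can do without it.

A knockout's count reflects whatever defences remain active under the test conditions. Define protection as P = log(empty-vector count) − log(effector count). The gene's apparent contribution is then D = P(wild type) − P(knockout).

If a backup fully covers the loss, D is zero, exactly as for an irrelevant gene. That cover can depend on temperature. For RPS4 in Arabidopsis Col-0, D is about zero at 22°C, partly owing to SNC1, but equals all of wild type's protection at 24°C. Labs report differing outcomes, and other receptors aren't known to follow suit, so check your own system.

It follows that one zero cannot prove fixed redundancy. First try measuring D at your usual temperature and a warmer one. Require P(wild type) to stay positive, cooling or troubleshooting otherwise. Match humidity and light, and repeat in exchanged chambers, to isolate temperature.

Two zeros mean a backup at both settings or no role. Equal positive values permit either setting. If D is larger when warmer, measure there, and report both temperatures and the accession.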